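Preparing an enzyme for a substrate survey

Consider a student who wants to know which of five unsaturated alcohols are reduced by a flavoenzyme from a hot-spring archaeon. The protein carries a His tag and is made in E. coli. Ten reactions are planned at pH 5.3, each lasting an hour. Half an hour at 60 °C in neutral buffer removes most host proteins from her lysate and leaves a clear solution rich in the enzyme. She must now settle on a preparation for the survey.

Heat tolerance does not guarantee solubility in acid. A heated preparation that is clear at neutral pH may largely precipitate in the assay, making real substrates appear inactive. Heat may subtly damage the enzyme, or leftover host material may aggregate with it. The cause is unproven, and the evidence concerns a single reductase.

The safer choice here is a quick, unheated affinity purification. Lyse in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme and 0.1 mM PMSF for an hour at 37 °C. Clarify, bind to cobalt or nickel resin, and wash with neutral buffer. Elute at pH 7.4 in 10 mM phosphate, 50 mM NaCl and 25 mM EDTA. If the enzyme needs chelatable metals, use about 240 mM imidazole instead and desalt. Acidic elution lowers recovery, so acidify only during reaction assembly, and measure the resulting pH.

Before the survey, hold a sample for an hour at assay pH, concentration and temperature. Centrifuge, examine both fractions by SDS-PAGE, and verify turnover of a known substrate. A heated preparation is acceptable if it passes this test.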